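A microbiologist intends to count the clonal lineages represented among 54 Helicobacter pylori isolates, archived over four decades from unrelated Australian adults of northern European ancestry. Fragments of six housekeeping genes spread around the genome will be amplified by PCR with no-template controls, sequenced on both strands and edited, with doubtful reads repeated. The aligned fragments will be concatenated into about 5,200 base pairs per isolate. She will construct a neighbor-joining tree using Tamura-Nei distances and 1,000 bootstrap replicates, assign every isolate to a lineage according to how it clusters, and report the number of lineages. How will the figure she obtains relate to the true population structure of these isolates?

I start with what counting clonal lineages assumes: that genes are inherited together for long enough for all six fragments to share one history. Helicobacter pylori fits that very poorly. It is naturally transformable and exchanges DNA so often during mixed infections that alleles at separate loci are close to randomly associated within a population. Clonal relationships are recognizable within a person or family, but are largely erased between unrelated hosts.

These isolates come from unrelated adults of similar ancestry, so I expect most to belong to the broad European population, with nearly every one carrying a unique sequence type. Four decades of archiving does not help, because each is still a separate mosaic. Concatenation averages conflicting gene histories, and neighbor-joining will return a branching tree regardless. I would expect long terminal branches, short internal ones and mostly weak bootstrap support. An occasional well-supported group could reflect a single shared imported fragment.

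Could the algorithm itself be responsible for the clusters? Another method might well rearrange the weak branches, but that would be a symptom. Maximum likelihood and parsimony also assume a single tree, so switching would not rescue the count, and agreement between methods would not establish clonality. Careful sequencing cannot remove the conflict either, because it is really in the DNA.

So I expect her figure to be an arbitrary product of where she cuts the tree, imposing lineages on what is most likely one freely recombining population with essentially no clonal subdivisions. She should compare the six gene trees, test for recombination with a PHI or homoplasy test, measure linkage between loci with the index of association, and display the data as a split network. If those behave as expected, she should report sequence diversity, any near-identical isolates and ancestry relative to reference populations, instead of a number of lineages.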